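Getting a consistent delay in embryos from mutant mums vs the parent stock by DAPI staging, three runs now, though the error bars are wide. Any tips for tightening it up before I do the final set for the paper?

Assuming these are flies, the likeliest source of spread is embryo age, because females hold fertilized eggs and lay them already partly developed. I'd tighten the collections first, then add replicates and a second control.

1. Use uncrowded, age-matched females, 3 to 7 days old, fed fresh yeast paste for two days. Discard two 30 to 60 minute prelays on the day to clear retained eggs.
2. Collect for 15 to 20 minutes on prewarmed plates, at the same time of day and without disturbing the cages. If yields are low, add flies and keep the window short.
3. Age all genotypes side by side in a humid box at 25°C. Early cycles take only about 9 minutes, so small differences in temperature or handling matter.
4. Keep the time to fixation identical, including the bleach step, and alternate which genotype goes first.
5. Score blind with written staging rules. Report unfertilized, cycle 1 and abnormal embryos separately, since a variable number of those can both widen the errors and mimic a delay.
6. Run heterozygous balancer sisters as well as the parent. An inbred parent can have early arrests of its own, which add spread and can hide part of the delay. If yours does, analyse with and without embryos stalled at that stage, removing them from every genotype, and report both results and the fractions removed. Check that the controls then agree and the mutant still lags both.

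Before starting, plot your existing data as histograms for each run. Overly old control embryos point to egg retention, a parental pile-up at cycle 1 suggests a background defect or poor fertilization, both genotypes shifting together points to timing or temperature, and spread only in the mutant is probably biology that you should show. Also check what the bars represent, as a standard deviation won't shrink with more embryos.

For the final set, I'd fix the design in advance at five or six independent runs with 50 to 100 embryos per genotype. Treat each run as one replicate and report the paired difference from each control with its confidence interval, which removes shared variation between days. Use the same wild-type fathers throughout, and include a rescue or the mutation over a deficiency if you can, since neither control rules out other mutations on that chromosome.

If it's still noisy, live imaging of about ten embryos per genotype with a histone marker gives cycle lengths regardless of laying time.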